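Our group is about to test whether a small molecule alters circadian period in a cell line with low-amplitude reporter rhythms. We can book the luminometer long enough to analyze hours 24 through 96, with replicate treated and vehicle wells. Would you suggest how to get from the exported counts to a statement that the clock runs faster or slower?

Low amplitude with just three cycles is what catches my eye. Under those conditions, different landmarks on the same curves can give opposite, significant answers. Nobiletin does this in MCF7 Bmal1:luc cells, and I would look for it in yours.

1. Establish what fraction of each group is rhythmic, using exponential de-trending and an FFT-based test (p < 0.05).
2. Starting again from raw counts, take away a 24-hour moving average and apply 3-hour smoothing.
3. Obtain five periods per well: a damped cosine estimate and the mean spacings of peaks, troughs, rising mean-crossings and falling mean-crossings.
4. Test each treated-minus-vehicle difference by shuffling labels 10,000 times, apply Bonferroni correction, and list the results separately.

That comparison matters most. It exposes contradictions, although it isn't shown to improve accuracy over a cosine fit.

With reliable rhythms in both groups, say faster or slower when several estimators significantly concur and none significantly dissents. One significant estimator is tentative, and none means no detected change. If significant effects clash and still conflict among rhythmic wells alone, write "unresolved" and try another reporter.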